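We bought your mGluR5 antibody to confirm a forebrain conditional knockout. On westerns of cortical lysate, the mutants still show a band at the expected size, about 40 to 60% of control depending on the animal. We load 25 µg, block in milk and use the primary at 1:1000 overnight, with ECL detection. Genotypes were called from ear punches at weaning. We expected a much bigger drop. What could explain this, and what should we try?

My best bet is real mGluR5 from cells that escaped deletion, possibly exaggerated by ECL saturation. Interneurons and glia can retain it, depending on your driver, although 40 to 60% is high enough to investigate.

1. Deletion may be partial. CaMKII-Cre lines act postnatally and can be mosaic, so compare animals of the same age, ideally eight weeks or older. Regenotype the blotted mice and test cortical DNA for the recombined allele.
2. The dissection may include striatum, which is rich in mGluR5 and spared by Emx1-Cre. Take only dorsal cortex, or try hippocampus.
3. Saturated control bands may understate the drop. Load 5 to 10 µg, use short exposures and normalize to total protein.
4. The antibody may detect another protein, such as mGluR1. Global knockout lysate is the best test. Failing that, adult cerebellum has abundant mGluR1 and should give little signal.

Start with one blot containing 2.5, 5, 10 and 20 µg of control alongside 10 µg each of mutants and cerebellum. Use fresh DTT and avoid boiling, which aggregates the receptor. Quantify both the monomer near 140 kDa and the dimer above 250 kDa.

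If the residual signal holds up, use immunostaining or in situ hybridization against the floxed exon. Score individual cells by layer, preferably with fluorescence, since chromogenic staining can look nearly normal despite many negative cells. Scattered positive cells suggest spared populations, while a mixture of positive and negative pyramidal neurons indicates mosaic deletion.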